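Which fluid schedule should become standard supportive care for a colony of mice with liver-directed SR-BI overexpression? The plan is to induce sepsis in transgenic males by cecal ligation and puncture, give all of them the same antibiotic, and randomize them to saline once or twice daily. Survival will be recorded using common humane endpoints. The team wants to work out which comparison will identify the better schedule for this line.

Start with what determines survival in each arm. Let S be the line's probability of surviving on once-daily fluids. It already includes the effects of surgery, antibiotics and genotype. Let F be the change caused by switching to twice-daily fluids. The expected surviving fractions are then S and S + F.

A comparison with wild-type mice would introduce a genotype difference, G. Male overexpressers have nearly empty adrenal lipid stores and a weakened corticosterone response to sepsis, so G may mix hormonal and immune effects. Anyone wanting to attribute G to innate immunity should first plan steroid and vehicle arms in each genotype.

Here, however, every randomized animal is an overexpresser. The arms share a genotype and its adrenal state, so G never enters:

Expected difference = (S + F) − S = F.

Even if adrenal function influences the response to fluids, that influence belongs in F, because the schedule is meant for these very mice.

Compare the two schedules directly, without steroid arms. Plot Kaplan–Meier curves, estimate the survival difference with its confidence interval, and choose the colony's schedule on that basis.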